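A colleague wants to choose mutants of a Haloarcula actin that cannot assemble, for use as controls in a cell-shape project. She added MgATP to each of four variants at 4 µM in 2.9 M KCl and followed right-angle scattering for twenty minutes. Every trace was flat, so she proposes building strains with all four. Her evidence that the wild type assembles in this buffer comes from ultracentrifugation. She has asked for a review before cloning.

The wild type was judged by pelleting, but the mutants by scattering. In molar KCl, a haloarchaeal actin can pellet yet scatter undetectably, so these variants may assemble normally. Repeat with wild type alongside, adding about 17.6% PEG 8000, which probably bundles filaments into stronger scatterers. Read after three hours at 37 °C with 3 mM MgATP, against ADP controls and PEG blanks. These conditions come from one protein, so adjust them until wild type responds clearly. Because crowding can shift the assembly threshold, confirm each defect by PEG-free pelleting before cloning.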